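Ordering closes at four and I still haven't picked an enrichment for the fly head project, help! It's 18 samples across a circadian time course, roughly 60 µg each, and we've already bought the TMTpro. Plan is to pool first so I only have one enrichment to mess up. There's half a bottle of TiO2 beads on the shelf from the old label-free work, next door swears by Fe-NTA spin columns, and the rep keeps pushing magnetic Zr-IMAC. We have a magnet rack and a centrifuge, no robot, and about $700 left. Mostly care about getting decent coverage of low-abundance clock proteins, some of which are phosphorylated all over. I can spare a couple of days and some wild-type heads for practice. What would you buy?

Buy the Fe-NTA spin columns, plus a high-pH fractionation kit if the budget stretches. Your roughly 1 mg pool suits one column, and they're easy to use. Zr-IMAC works too, but pays off mainly with many samples or a robot.

Check labeling before pooling, then desalt and enrich. Run the flow-through over your TiO2 for extra coverage, and split the combined eluates into about eight fractions, which will help scarce clock proteins more than bead choice will. Acidify eluates promptly, and keep the unfractionated first wash and final flow-through, since the latter gives you protein levels.

Rehearse on wild-type digest, precipitating the protein first to reduce eye pigment. Label some with spare tag, since TMT can make phosphopeptides slip through Fe-NTA. Milder loading may help, but needs testing with TMTpro and your columns, so compare the kit buffer with 0.5% aqueous acetic acid (about pH 3) and use whichever gives more phosphopeptide signal. If PER and TIM barely show, add targeted runs or plan an immunoprecipitation.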